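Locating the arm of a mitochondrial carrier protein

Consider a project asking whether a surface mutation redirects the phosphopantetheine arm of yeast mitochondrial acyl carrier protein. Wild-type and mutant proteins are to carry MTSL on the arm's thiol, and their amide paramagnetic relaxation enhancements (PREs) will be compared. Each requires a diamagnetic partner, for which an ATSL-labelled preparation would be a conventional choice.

A PRE is the paramagnetic relaxation rate minus the diamagnetic rate, so every residue needs an unambiguous reference peak. ATSL does not always supply one. On the arm of the polyketide carrier mACP9, its acetylated head group splits several resonances, probably by holding the arm against the protein in two long-lived states. The residues with the largest PREs are among those affected, and the mass spectrum reveals nothing amiss. MTSL reduced with ascorbate at the same site gives single, holo-like resonances.

The yeast protein is not certain to share this behaviour, but its identical arm makes reduction the prudent first choice. Acquire all paramagnetic data on samples cleared of free label. Treat each with a fivefold molar excess of ascorbic acid, from a 200 mM stock, for two hours at 25 °C. DTT and TCEP are unsuitable because they remove the label. Verify the pH and let the restored peaks reach constant intensity.

Next, superimpose each HSQC on that of the corresponding holo protein at the same pH and temperature. Where the peaks are single, fully recovered and little displaced, repeat the relaxation measurements and reference each variant to its own reduced sample.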